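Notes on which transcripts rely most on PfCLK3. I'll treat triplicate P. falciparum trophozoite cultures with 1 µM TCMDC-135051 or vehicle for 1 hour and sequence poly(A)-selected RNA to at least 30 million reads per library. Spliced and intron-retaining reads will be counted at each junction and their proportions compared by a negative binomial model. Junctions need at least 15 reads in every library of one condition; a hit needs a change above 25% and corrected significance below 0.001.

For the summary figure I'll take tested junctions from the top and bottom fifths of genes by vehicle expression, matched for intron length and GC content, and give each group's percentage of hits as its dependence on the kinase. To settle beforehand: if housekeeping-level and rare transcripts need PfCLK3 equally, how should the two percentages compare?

The top fifth should show a higher percentage of hits, even with equal dependence. Calling a hit requires statistical significance, and power rises with read count. With triplicates and a corrected threshold of 0.001, a real shift will often pass at a junction with thousands of reads and fail at one with 20. The 15-read filter doesn't equalise power, and neither does matching intron length and GC content.

The planned figure would therefore make abundant transcripts look more dependent on PfCLK3. I'll thin the counts to matched junction coverage and rerun the test, then compare the estimated changes in intron retention, with intervals, across all tested junctions regardless of significance.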